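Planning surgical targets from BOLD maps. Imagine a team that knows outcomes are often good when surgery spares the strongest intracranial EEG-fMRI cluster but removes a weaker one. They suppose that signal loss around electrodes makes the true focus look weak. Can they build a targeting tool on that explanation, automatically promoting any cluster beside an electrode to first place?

Electrodes and resections both aim at the suspected focus, so resected clusters would adjoin electrodes even without artefact. Signal loss may demote the important activation, but larger resections, removal of another map's peak or chance could also explain those good outcomes.

The pattern itself, seen retrospectively in adults at 3 T, differs between laboratories and needs checking locally. Using confident maps, the team should contrast peak removal with removal of no significant cluster, which warns of failure, and tabulate intermediate cases separately as indeterminate. They should leave automatic promotion out of the tool.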